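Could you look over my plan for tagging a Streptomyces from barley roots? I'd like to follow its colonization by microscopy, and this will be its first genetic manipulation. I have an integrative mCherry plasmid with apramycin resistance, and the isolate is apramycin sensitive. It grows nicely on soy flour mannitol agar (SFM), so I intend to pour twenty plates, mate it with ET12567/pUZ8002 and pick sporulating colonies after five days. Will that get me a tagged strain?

It might, but make half of those plates casein starch agar. For some isolates the mating medium decides whether anything appears, and good growth on SFM is no assurance. How often this happens is unknown, so test it directly.

1. Prepare the second medium with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, at pH 7.
2. Grow the isolate on it, SFM and ISP4 for seven days at 30, 35 and 40 °C. Collect spores from the best condition.
3. Pour SFM and casein starch mating plates with 10 mM MgCl₂. Include ISP4 if it sporulated better, but drop neither of the others, since sporulation may not predict transfer.
4. Put the plasmid into S17-1 as well. Unless your isolate restricts methylated DNA, this donor may raise yields tenfold or more.
5. Give spores ten minutes at 50 °C, then two hours in broth at 37 °C. Mix 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, avoiding a large donor excess. Plate every mixture on each agar, alongside plasmid-free donor controls, which should yield no resistant colonies.
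6. Incubate for 14–20 hours at 30 °C. Overlay with nalidixic acid and apramycin, for example at 50 µg/mL each over the whole plate volume, after checking those doses on your isolate.
7. Keep plates for at least ten days. Picking only sporulating colonies could lose real exconjugants, which added salts can leave shiny and bald. Restreak these on selective agar without added magnesium or calcium.
8. Record counts and exconjugants per recipient colony-forming unit. For tagging, choose by count.
9. Amplify both junctions, show that the empty attachment site is lost, and image beside the wild type to allow for autofluorescence.

If spores disappoint, use unheated, homogenized young mycelium with 60 mM CaCl₂.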